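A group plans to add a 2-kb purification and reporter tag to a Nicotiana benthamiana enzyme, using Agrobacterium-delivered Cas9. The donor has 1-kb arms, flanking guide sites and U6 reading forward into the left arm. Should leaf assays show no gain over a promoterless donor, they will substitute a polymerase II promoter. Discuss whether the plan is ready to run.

Model answer: The plan judges a type of component from a single placement. Such a test cannot distinguish an unsuitable component from a suitable one in the wrong place.

A null result here would probably be blamed on polymerase III stopping early, and the group could discard a useful promoter. Yet opening the donor duplex may not need a full-length transcript.

With a 2-kb insert, U6 can be ineffective at the left end but improve knock-in signal roughly fourfold at the right. The reason is unknown, and the better end may vary between loci. Before changing promoter class, the group should add a matched donor with U6 outside the right arm, reading backward. They should compare all three using the same nuclease, guides and intron-containing, in-frame reporter, read at two days in at least three independent experiments, and advance the best.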